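Nanovials are meant to tell you how much antibody one cell secretes, by catching its output in a tiny open container. I read today that antibody drifts between containers during bulk loading, so silent cells look productive. Washing afterwards is useless, and a soluble catcher has to be there first.

I also read about scoring cancer spread in mice with fluorescent tumours. Resident cells in the draining lymph node collect the fluorescent protein even when no cancer cell has arrived. Both methods end up crediting a collector with someone else's signal.

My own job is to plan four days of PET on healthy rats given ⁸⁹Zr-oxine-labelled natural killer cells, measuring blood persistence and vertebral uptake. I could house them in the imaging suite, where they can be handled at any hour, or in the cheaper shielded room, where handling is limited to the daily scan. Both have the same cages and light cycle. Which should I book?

I too will be following a tag long after attaching it. If a tag survives release, it reports wherever it is carried and retained, along with its original owner.

Zirconium from dying cells would be my drifting antibody, and vertebrae my lymph node collectors. Going by mice, I suspect I would overestimate both circulating cells and homing. I can't stain the collectors and exclude them, as the tumour people do, and a free-isotope control would only show me the trouble. Interception is the idea to borrow, especially as zirconium is hard to retrieve from bone.

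That means the imaging suite, because I need to dose often. In mice, intramuscular deferoxamine at 50 mg/kg, begun 30 minutes before the cells and repeated three times daily throughout imaging, removes most false signal and seems to leave live cells labelled. Deferiprone would be the choice for ⁶⁸Ga. I'll get the injections approved, pilot the dose in rats beside an unchelated group, and check label retention in my cells.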